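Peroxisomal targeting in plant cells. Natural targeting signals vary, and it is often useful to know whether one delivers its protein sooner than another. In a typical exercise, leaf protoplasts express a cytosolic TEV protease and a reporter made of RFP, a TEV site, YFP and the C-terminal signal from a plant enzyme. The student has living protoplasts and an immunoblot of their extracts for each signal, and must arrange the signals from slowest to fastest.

Use microscopy, because the blot can conceal large differences. Imported reporter may still be cleaved, probably by protease that entered bound to it, but its RFP remains inside. Identify peroxisomes by YFP and calculate B, the background-corrected ratio of mean peroxisomal to mean cytosolic RFP brightness. The fraction imported before cleavage is approximately Bv/(Bv + 1 − v). Measure v in these cells as peroxisomal volume divided by peroxisomal plus cytosolic volume, excluding the vacuole and chloroplasts. At matched protease levels that leave both pools measurable, a larger fraction indicates faster import.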